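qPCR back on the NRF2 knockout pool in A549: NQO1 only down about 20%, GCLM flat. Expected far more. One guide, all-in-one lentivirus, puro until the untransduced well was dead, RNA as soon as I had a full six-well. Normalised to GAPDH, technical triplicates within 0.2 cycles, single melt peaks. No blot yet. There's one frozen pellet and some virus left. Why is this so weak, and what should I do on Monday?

My best bet is that the pool still contains plenty of functional NRF2. Puro selects for integration rather than editing, and A549 cells are KEAP1 mutant, so a good knockout should lower both targets substantially. The likely causes, in order, are these:

- You harvested too early. Selection can finish within days, while editing with an all-in-one vector often takes 7 to 14. A later harvest fixes that.
- The guide cuts poorly or leaves functional protein through in-frame indels or a downstream start. You'd need new guides, ideally in the DNA-binding CNC-bZIP region, because exon 2 edits can leave active NRF2.
- The knockouts were outgrown or compensated. A549 cells depend on NRF2 for good growth, so this becomes the favourite if filling the well took over two weeks, though a response can fade within a week. Start with more cells and harvest on a fixed, earlier day.

On Monday, split the pellet for genomic DNA and protein, prioritising DNA if it's small. Amplify 500 to 700 bp around the cut from the pool and parental cells, Sanger sequence both, and analyse with ICE or TIDE. Mostly wild-type sequence suggests an early harvest, a weak guide or overgrowth by unedited cells, while mostly in-frame alleles suggest selection for function. If frameshifts dominate, blot for residual or truncated NRF2 with a C-terminal antibody. Full-length NRF2 runs around 100 kDa, well above its predicted size.

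Also order two or three new guides, and transduce fresh cells with the remaining virus alongside a control guide. Collect DNA, RNA and protein on days 4, 7, 10 and 14. Early fading varies between systems and may not apply with your slower vector, so day 4 is there to check. Frameshifts that keep rising mean you were early, a rise and fall means outgrowth, and persistently low editing means the guide or Cas9 expression is poor. Targets that rebound while NRF2 stays absent suggest compensation.

Your qPCR sounds technically sound, but add AKR1C1 or SLC7A11 as another sensitive target and RPLP0 as a second reference.

If pools stay weak, use Cas9 RNP electroporation for fast, high editing, or siRNA for 48 to 72 hours if you only need the transcriptional response.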